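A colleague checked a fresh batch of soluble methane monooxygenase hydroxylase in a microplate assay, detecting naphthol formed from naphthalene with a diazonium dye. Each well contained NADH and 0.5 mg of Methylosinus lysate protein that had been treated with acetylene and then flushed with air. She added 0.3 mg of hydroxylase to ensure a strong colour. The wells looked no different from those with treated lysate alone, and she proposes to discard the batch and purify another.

The batch should be kept, because this plate cannot show that it is inactive. She used 0.6 mg per mg of lysate protein, and surplus hydroxylase can suppress turnover, probably by tying up scarce coupling protein. She should repeat around 0.1 mg per mg, using 12.5, 25, 50 and 100 µg per well with lysate unchanged. That guide comes from a related enzyme, so the titration is essential. Adding her original dose to mock-treated lysate will reveal any inhibition. If colour remains absent, she should try less hydroxylase or add equimolar coupling protein.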